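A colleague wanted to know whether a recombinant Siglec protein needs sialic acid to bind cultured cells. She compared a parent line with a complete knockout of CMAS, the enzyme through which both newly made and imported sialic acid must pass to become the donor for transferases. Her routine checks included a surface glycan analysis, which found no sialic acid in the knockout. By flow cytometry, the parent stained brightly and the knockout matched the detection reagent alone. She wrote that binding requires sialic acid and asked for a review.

Her conclusion stands. Deleting a precursor-supply gene can mislead when another route feeds the same pool, because a small remainder of receptor may still support a strong response. A transferase deletion is then the better negative control. Here, however, synthesis and salvage both pass through the missing enzyme, and the glycan analysis agrees with a complete block. The knockout also sits at background in the very assay she is interpreting. She should complete her usual independent repeats and report that binding depends on sialic acid at the protein concentration tested.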